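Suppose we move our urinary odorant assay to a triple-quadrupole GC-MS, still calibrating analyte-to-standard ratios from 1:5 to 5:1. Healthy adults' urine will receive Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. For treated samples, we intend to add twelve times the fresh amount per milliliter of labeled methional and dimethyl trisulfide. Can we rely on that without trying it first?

No, although it is the right first guess. Urine volume V at fresh concentration C contains C × V × F after an F-fold rise. With spike S, any detector faces the ratio CVF/S, so aiming for 1:1 gives S = CVF.

Structure suggests F = 1, yet ten to fifteen is typical for both compounds. However, CF varies between people, and your calibration tolerates only a fivefold miss.

Try your spike on one treated urine, alongside fresh, enzyme-free incubated and enzyme-only controls. Keep it if the ratios fit, and otherwise adjust and rerun.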